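A TEV protease site is meant to let you split a protein on demand. I've been reading that overnight exposure, which sounds ample from test-tube work, can leave most of it uncut in mammalian cells when the site adjoins a folded domain. Access is probably restricted.

Free polymer, meanwhile, is meant to clump coated beads. Scaling the dose from long chains to short ones, as if the beads were hard spheres, can leave every tube dispersed. Possibly the small coils enter the coating. In both cases, I notice, the estimate assumes a property that the new system lacks.

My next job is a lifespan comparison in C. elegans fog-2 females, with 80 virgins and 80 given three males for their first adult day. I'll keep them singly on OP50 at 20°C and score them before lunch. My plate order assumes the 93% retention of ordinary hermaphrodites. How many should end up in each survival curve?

My 93% is another transplanted estimate, like the overnight digest and the polymer dose, and it will make my animals look like its source. The missing property this time is self-fertility. It predicts 74 per curve, which may flatter my precision considerably.

I couldn't deduce the female rates from that, but they can be severe. Vulval rupture can take over half of virgins, with retained oocytes an untested explanation, while drying on the wall takes around 1%. Mated females hardly rupture, but half can succumb to internal hatching.

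So I should expect 40–45%, or 32–36 per curve, and would need about 175 per group to get 74. Since reports from other labs conflict, I'll write down a definition of rupture, follow a pilot until all are dead, and order plates from my own tally of losses.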